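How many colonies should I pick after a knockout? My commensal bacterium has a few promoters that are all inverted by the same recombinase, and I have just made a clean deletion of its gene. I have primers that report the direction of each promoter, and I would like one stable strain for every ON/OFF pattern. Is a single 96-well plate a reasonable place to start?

That plate could easily contain just one pattern, because knockouts inherit whichever orientations dominated the parent culture. Instead, give one knockout the recombinase on a replicating plasmid. This restarts flipping and can remove the original bias, making rare patterns recoverable. Support for that effect is limited to one enzyme, so check by PCR that every promoter is well represented in both directions. Then passage without antibiotic and type colonies that have lost the plasmid, which are locked again. About 30 give a 95% chance of catching a pattern present at 10%.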